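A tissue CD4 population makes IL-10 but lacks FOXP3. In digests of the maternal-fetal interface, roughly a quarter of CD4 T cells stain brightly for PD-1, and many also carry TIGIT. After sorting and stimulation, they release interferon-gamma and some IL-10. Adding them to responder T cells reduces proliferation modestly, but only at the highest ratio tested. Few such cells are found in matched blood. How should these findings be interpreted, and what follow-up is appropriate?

These are probably activated conventional effectors. PD-1 rises on both conventional cells and Tregs in decidua, and chronically stimulated or tissue-resident effectors can carry TIGIT and make interferon-gamma with some IL-10. Modest inhibition at the highest ratio could reflect crowding or IL-2 consumption. Their identity isn't settled, though, so test whether yours include Tr1-like regulatory cells.

The key follow-up is a suppression titration across several donors, comparing them with equal numbers of PD-1-negative tissue CD4 cells and Tregs. Sort those Tregs as CD25-high CD26-low, since some decidual Tregs express CD127, and check the gate with FOXP3 and Helios. Include IL-10 receptor blockade and an isotype control, and use antigen-presenting cells with soluble anti-CD3, since bead assays can miss IL-10-mediated suppression.

Alongside, check whether individual cells make both cytokines, and stain for granzymes, CD49b, LAG-3 and CD69. Suppression that exceeds the PD-1-negative control and reverses with blockade would support a Tr1-like identity. Otherwise, describe them as IL-10-producing, PD-1-high conventional CD4 cells.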